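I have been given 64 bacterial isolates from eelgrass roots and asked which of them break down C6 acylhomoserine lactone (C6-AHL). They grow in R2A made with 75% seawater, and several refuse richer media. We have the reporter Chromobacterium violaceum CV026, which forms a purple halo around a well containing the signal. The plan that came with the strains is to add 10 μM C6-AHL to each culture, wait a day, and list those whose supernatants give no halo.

What would a tube without bacteria do? Seawater R2A alone can abolish the CV026 response over that incubation, so I could end up listing all 64. Whether it destroys the signal or disturbs the reporter is unsettled, so I cannot count on buffering it.

I will use R2A only for growth. I will pellet 0.5 mL of each turbid culture, remove all the medium, wash once with phosphate-buffered saline (PBS), and resuspend in 0.5 mL of PBS containing 10 μM C6-AHL. These tubes will shake at 30°C for up to 24 hours beside cell-free PBS with and without signal. I should try those controls before committing the collection.

After checking that the pH is below 7.5, since alkali inactivates AHL, I will load equal supernatant volumes into CV026 plates and read them after a day at 30°C. A missing halo counts only if the incubated signal control is clearly purple.

Hits will need boiled-cell controls and mass spectrometry. Negatives remain provisional, because I am discarding secreted enzymes and PBS may stress marine cells.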